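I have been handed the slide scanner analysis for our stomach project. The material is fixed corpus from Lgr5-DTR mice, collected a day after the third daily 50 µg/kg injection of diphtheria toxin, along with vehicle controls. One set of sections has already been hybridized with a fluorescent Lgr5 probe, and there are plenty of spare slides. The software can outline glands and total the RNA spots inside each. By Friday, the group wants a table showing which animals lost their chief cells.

A quick table of spots per gland could label well-ablated mice as failures. It would assume that the surviving cells keep their original Lgr5 expression, and I cannot assume that for a Wnt target.

When chief cells die, the stroma makes more Rspo3, which probably turns up Lgr5 in the remaining gland and isthmus. Three days of dosing leaves time for that. Could I just accept a smaller decrease? No, because the new transcripts can replace the entire lost signal. The scanner would count them accurately and still give me the wrong answer about ablation. Switching to Lgr5 qPCR would only pool them.

I need to count the chief cells themselves, so the spare slides come first.

1. I will stain them for gastric intrinsic factor (GIF), adding GSII lectin and Ki67 in other channels.
2. I will select the same corpus region in each mouse and keep only glands sectioned along their full height.
3. I will have the software count GIF+ cells per gland, with a separate column for GIF+GSII+ cells, which could be transitional or regenerating.
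4. My depletion column will be 1 − (mouse's GIF+ cells per gland ÷ vehicle mean).
5. A pass will mean that basal GIF+ cells have nearly vanished while vehicle glands still have them. Lacking a validated threshold, I will start at 80–90% and settle it on pilot slides.
6. I will inspect the histology to make sure the cells are absent rather than merely unstained, and check for more Ki67 nearby. If anyone saved RNA, I will ask for Gif, which should be down, and Rspo3, which should be up.

Support for this Lgr5 behavior is thin, and not every lab sees it. I will therefore put the spot totals beside the cell counts and check how they relate in our tissue. Friday's calls will rest on GIF.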